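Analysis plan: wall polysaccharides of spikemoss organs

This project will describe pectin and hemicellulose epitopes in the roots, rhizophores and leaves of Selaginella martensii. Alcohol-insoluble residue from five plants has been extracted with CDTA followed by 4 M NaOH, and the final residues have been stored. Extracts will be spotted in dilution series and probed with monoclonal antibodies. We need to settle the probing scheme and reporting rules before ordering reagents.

A conventional scheme would reserve pectin antibodies for CDTA, but in spikemoss that can miss most of the pectin signal, which is released by NaOH.

We will therefore apply JIM5, LM19, LM5 and LM6 to every NaOH extract, adding CDTA as stocks permit. JIM5 stays despite the expected loss of esters, because it can still detect alkali-extracted homogalacturonan. LM19 will cover unesterified forms it may overlook.

Since the evidence comes chiefly from one species, each organ will first be piloted with pectin and hemicellulose antibodies on both extracts. From unsaturated spots matched for starting wall mass, we will compute NaOH signal / (CDTA signal + NaOH signal) for each antibody. Only consistently negligible combinations will be removed. We will infer neither polymer mass nor native esterification from these values.

Unexpected binding will be tested against graded doses of a polymer-specific enzyme and buffer controls. Any claim of low pectin will require sugar analysis of the starting material, both extracts and the residue.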